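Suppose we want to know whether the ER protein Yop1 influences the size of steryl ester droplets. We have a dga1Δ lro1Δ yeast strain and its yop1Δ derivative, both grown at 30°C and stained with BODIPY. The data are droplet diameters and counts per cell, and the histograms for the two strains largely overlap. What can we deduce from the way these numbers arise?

Droplets form from stored neutral lipid, which here is steryl ester alone. At 30°C that supply yields few, small droplets, leaving a packaging fault little room to show. Even seipin loss looks mild, so overlapping histograms cannot clear Yop1.

It follows that we should increase the supply. Grow the strains at 37°C for 24 hours, which raises steryl ester content and droplet number, then compare size distributions again. Include sei1Δ in the same background. Continued overlap is informative only if cells stay viable, the parent gains droplets, and sei1Δ becomes clearly abnormal.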